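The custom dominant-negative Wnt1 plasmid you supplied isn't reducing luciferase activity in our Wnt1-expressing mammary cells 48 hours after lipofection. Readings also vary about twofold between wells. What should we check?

The likeliest problem is low or uneven transfection, since twofold scatter can hide partial inhibition. I'd check these in order:

- Delivery may be poor. Check with GFP, use one master mix on cells at 70 to 80% confluence, and normalize to cotransfected Renilla in at least four wells. If your reporter is integrated, untransfected cells will dilute the effect, so sort or enrich for transfected ones.
- The signal may not depend on Wnt1. TOPflash should be well above FOPflash and should fall after 48 hours with a porcupine inhibitor, such as 1 µM LGK974. If it doesn't, a dominant negative ligand is unlikely to work either.
- The dose or time may be insufficient. Try 1:1, 3:1 and 10:1 plasmid to reporter, keeping total DNA constant with empty vector, and read at 48 and 72 hours.
- The construct may be at fault. Sequence your prep and blot lysate and medium, using a tag or an antibody against the retained region.

The first three fit on one plate. Alongside it, cotransfect Wnt1, reporter and excess dominant negative into HEK293T cells. Inhibition there points to delivery or overwhelming Wnt1 levels in your mammary line. If it is expressed but doesn't inhibit there either, the design is suspect, so send us those results and the sequencing for review.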